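Light absorbed or emitted by a sample's other ingredients is readily credited to the thing being assayed.

In silk and tissue-matrix gels, crosslinking should raise fluorescence. However, the crosslinking reagents also dim the matrix's natural glow, possibly by oxidizing it, so a working reaction can give a falling curve.

In weakly labelled adrenal cells, calcium responses look small when divided by resting fluorescence, probably because the cells' intrinsic glow inflates that baseline. In both, background appears to make a real response easy to underrate.

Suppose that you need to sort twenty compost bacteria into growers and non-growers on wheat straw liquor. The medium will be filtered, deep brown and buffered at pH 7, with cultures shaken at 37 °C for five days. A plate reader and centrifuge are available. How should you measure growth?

A turbidity reading would include the medium's absorbance, and any decline in that would mask a gain. With cells as the response and pigment as the background, weak growers could be missed.

These bacteria may or may not remove colour. But wild-type and tolerant *Clostridium thermocellum* can lighten poplar hydrolysate enough to read negative against incubated sterile medium, so check before trusting a flat curve.

1. At inoculation and daily, read each culture's OD600 against water.
2. Centrifuge, and promptly read an equal volume of supernatant.
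3. Subtract that value, unless supernatants match the sterile blank throughout.
4. Confirm apparent non-growers by cell counts.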